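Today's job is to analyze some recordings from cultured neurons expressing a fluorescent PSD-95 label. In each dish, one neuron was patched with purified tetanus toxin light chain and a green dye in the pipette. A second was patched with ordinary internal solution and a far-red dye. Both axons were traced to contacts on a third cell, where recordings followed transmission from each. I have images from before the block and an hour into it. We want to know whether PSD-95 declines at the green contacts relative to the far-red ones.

The standard analysis compares neighboring contacts, and its weakness is that supposedly active neighbors may contain toxin. That happens after viral delivery, when weakly expressing cells make enough enzyme to cleave VAMP2 but too little reporter to see. I would then need reporter-only sister cultures.

In these dishes, the protein entered one cell through a pipette. My control contacts belong to a different, identified cell, and there is no population of faintly expressing neurons. I can go ahead with the neighbors.

I will check in the recordings that the green input failed while the far-red input persisted. Next I will align the images, outline contacts at baseline, and measure background-subtracted PSD-95 intensity with their identities hidden. Each final value gets divided by its baseline. For each dish, I will subtract the mean far-red ratio from the mean green ratio, which also helps account for shared bleaching. Then I will average by preparation and calculate a confidence interval across preparations. My conclusion will cover only this first hour of silence.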